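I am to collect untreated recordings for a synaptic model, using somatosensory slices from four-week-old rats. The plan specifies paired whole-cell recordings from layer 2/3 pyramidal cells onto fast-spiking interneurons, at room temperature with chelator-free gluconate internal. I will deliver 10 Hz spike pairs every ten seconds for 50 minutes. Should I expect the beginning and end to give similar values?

I will be calling these values normal while a pipette exchanges each cell's contents. Whenever an instrument reaches into working machinery, it may retune it. At layer 5A inputs to fast-spiking cells, presynaptic dialysis seems to increase release: EPSPs nearly double within half an hour, as failures and paired-pulse ratio decline. Pooling a whole recording there would give the model too strong a synapse.

That error requires a connection that responds to dialysis, however. Mine is in layer 2/3, where these inputs are known to remain stable, and my species, cortical area, temperature and internal match the conditions under which that holds.

So I expect sweep-to-sweep scatter around a steady mean. I will start once both cells are ready, apply the usual 15% limit on access resistance changes, and average across the recording.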